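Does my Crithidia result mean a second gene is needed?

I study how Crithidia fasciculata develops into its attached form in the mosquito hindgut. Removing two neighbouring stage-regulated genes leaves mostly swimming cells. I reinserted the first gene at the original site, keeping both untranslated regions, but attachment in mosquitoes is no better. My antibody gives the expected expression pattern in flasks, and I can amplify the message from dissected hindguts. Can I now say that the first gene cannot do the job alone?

You can't yet, because you haven't shown that the protein is present in mosquitoes. Trypanosomatids regulate expression mostly after transcription, so a construct can work in flasks and make message in the gut while giving no detectable protein there. Native position and untranslated regions don't rule this out.

1. Make an add-back carrying the intact locus in its original order and spacing. Combining separate constructs may fail to rescue. Match copy number to your single-gene line if possible.
2. Feed parallel groups of mosquitoes wild type, the deletion and each add-back.
3. Dissect hindguts when wild type normally makes the protein. If expression begins before the lines develop differently, collect then too.
4. Run immunofluorescence, which copes with few cells of mixed stages. Include cultured add-back cells and keep all settings identical. Sugar medium or gut homogenate cannot replace the mosquito, since either can miss the loss.
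5. Set background using deletion cells from guts. Assign stages by morphology without looking at the antibody channel, then compare brightness and the fraction of positive cells within each stage.
6. Accept the construct only if protein appears in the right stage and cellular location, at levels comparable to a whole-locus line that rescues.

If it passes and attachment still fails, the first gene is insufficient in your deletion background. If a stage stains in controls but is blank in your add-back, suspect the construct. If your cells never reach that stage, the missing protein might explain the arrest or merely follow from it. In both of those cases, write that the construct did not rescue and sufficiency is unresolved. Another design may help, though unregulated episomal expression can give misleading phenotypes.

The evidence for this problem is narrow and comes from Leishmania, so your slides will have to tell you whether it affects Crithidia.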